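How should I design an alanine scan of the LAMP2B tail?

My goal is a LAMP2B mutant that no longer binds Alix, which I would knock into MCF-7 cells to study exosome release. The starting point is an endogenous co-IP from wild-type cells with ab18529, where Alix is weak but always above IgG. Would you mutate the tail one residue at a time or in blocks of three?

Hold off on either design, because you may be mapping the wrong tail. Alix associates with LAMP2A, which ab18529 can pull down in quantity, so exceeding IgG does not show that LAMP2B is involved.

First blot your eluate using anti-LAMP2A ab18528, as the evidence for co-capture is limited and your lot needs checking. If it contains LAMP2A, redo the co-IP after knocking out exon 9A, making sure LAMP2B and Alix are still expressed. Order mutants only if Alix still comes down and deleting LAMP2B abolishes its recovery. If Alix leaves with LAMP2A, investigate that isoform instead.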